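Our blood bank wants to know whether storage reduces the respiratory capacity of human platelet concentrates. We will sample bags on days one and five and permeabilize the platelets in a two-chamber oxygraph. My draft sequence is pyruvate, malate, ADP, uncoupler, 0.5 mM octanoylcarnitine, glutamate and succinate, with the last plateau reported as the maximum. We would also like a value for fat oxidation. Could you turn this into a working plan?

Give each question its own chamber. In uncoupled platelets respiring on NADH-linked substrates, 0.5 mM octanoylcarnitine can lower oxygen flux. Your last plateau could therefore understate capacity, and you cannot assume that the error stays constant during storage.

In the first chamber, follow your draft with octanoylcarnitine removed. Titrate the uncoupler again after glutamate and succinate, since its optimum can move. Report that plateau, minus antimycin-resistant consumption, as electron transfer capacity.

Keep the second chamber coupled. Add ADP and 0.1 mM malate, record the rate, and then add octanoylcarnitine followed by cytochrome c. Fatty acid oxidation is the rate after cytochrome c minus the low-malate rate.

The inhibition is known only from example traces, so check its size in spare platelets at both storage ages. Inject octanoylcarnitine at an uncoupled plateau and calculate 1 − (flux after/flux before), using antimycin-corrected readings close to the injection. A matching vehicle injection will show how much is drift. A drop by itself would not mean that storage has damaged fat oxidation.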